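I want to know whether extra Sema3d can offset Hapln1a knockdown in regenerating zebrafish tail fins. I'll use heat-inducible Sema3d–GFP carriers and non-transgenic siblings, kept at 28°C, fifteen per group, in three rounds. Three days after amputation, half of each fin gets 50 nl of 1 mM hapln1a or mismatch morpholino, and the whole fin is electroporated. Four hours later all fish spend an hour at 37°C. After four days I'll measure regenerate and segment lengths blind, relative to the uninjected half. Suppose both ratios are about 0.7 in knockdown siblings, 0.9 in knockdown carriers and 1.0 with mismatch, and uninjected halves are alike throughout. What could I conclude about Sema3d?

The first thing I'd weigh is whether heating could produce the rescue by changing growth or weakening the knockdown. It would have to remove two thirds of the deficit, and only in carriers. Your siblings get the same hour at 37°C and still fall to 0.7, while the uninjected halves are alike. Morpholinos are also chemically stable at that temperature, and one hour is only about 1% of the growth period you follow. Heat alone is a poor explanation.

Next, could either reagent run out too soon? You inject 50 pmol of morpholino, which in roughly a microlitre of tissue is tens of micromolar before losses. Only part enters cells, and growth dilutes it over several days, but delivery should be similar in both genotypes. Sema3d–GFP should appear within hours of heating and last roughly a day or two, overlapping the strongest knockdown. A fading pulse could leave the rescue incomplete, but would not create one.

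I'd also consider whether Sema3d simply adds growth regardless of Hapln1a. Going from 0.7 to 0.9 is nearly a 30% gain, and a general stimulus of that size should lengthen the uninjected halves of carriers too. It doesn't, although Sema3d signalling may already be saturated in normal tissue, so it could still be compensating through a parallel route.

You could therefore conclude that induced Sema3d–GFP partly offsets the effects of hapln1a knockdown on both regenerate and segment length, recovering about two thirds of each deficit. Support that with the direct comparison of knockdown carriers and siblings against their mismatch controls. The result fits Sema3d acting downstream of or alongside Hapln1a, but it does not establish pathway order or physical binding. With a single pulse, the remaining gap also need not imply a Sema3d-independent role for Hapln1a.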